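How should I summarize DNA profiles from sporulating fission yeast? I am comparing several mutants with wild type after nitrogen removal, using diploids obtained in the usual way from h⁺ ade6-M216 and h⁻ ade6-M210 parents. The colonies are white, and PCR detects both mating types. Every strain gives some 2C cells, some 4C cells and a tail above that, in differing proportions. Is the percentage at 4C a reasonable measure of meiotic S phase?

It is unreliable with those strains. White colonies and a bulk PCR do not show that each cell expresses both mating types, as meiosis requires. Your cultures are likely to contain single-type cells sitting at 2C, plus mated cells adding to the upper peaks. Continued mat1 switching is the probable explanation. Their frequency is not well established, but they can make a replication-competent mutant appear blocked.

Remake the diploids from prototrophic parents locked as mat1-P H1Δ17 and mat1-M H1Δ17. Tag each locus with its own linked resistance marker, such as natMX or hphMX, and put your mutation in both parents. Mate on malt extract, streak onto yeast extract with both antibiotics a day later, and start starvation cultures from fresh colonies.

Add two-color map3 and mam1 promoter reporters so you can see how many cells express both types. If you must keep your present background, use these reporters to analyze only small, double-positive cells. In either case, remove clumps, compare against mei3Δ for arrest and mei4Δ for replication, and examine the cells before calling 4C meiotic.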